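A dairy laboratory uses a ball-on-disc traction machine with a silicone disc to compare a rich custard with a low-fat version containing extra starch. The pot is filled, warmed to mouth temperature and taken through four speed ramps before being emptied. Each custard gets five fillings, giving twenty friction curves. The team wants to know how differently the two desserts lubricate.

Each ramp shears custard already worked by earlier ramps. Filling j on ramp k therefore gives μ_jk(v) = f_k(v) + error, where f_k describes that stage of breakdown at speed v.

Averaging over k blends different states. Averaging over j reduces only the error. So calculate mean μ_k(v) = Σ_j μ_jk(v)/5, and compare the custards ramp by ramp.

Retain ramp 1, which alone represents nearly intact custard. The starchier version may lose friction faster, so discarding that ramp as running-in could conceal a real gap.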